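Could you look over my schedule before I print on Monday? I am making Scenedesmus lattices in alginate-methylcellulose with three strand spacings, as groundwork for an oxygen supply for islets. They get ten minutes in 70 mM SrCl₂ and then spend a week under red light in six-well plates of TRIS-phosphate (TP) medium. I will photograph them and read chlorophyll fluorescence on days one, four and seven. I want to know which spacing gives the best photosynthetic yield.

Your readings will come from chlorophyll re-emitting some of the light it absorbs. The fluorometer records steady fluorescence in the light, F, and the maximum during a saturating pulse, Fm′. The yield is Y(II) = (Fm′ − F)/Fm′.

That value can reflect handling as well as geometry. Printed Scenedesmus moved directly from strontium into RPMI-based medium can die over several days, which is why such prints need five minutes in TP first. Your lattices already go from the bath into TP and stay there, so a separate soak would add nothing.

Keep your schedule. Crosslink for ten minutes, remove the bath and cover the lattices fully with TP. Print several replicates of each spacing from one batch of ink, and spread them across the plates so that lighting favours none. Use the same fluorometer settings throughout, and compare spacings within each day, treating each lattice as one replicate. Check the photographs for greening, and choose the spacing whose yield holds up best through day seven.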